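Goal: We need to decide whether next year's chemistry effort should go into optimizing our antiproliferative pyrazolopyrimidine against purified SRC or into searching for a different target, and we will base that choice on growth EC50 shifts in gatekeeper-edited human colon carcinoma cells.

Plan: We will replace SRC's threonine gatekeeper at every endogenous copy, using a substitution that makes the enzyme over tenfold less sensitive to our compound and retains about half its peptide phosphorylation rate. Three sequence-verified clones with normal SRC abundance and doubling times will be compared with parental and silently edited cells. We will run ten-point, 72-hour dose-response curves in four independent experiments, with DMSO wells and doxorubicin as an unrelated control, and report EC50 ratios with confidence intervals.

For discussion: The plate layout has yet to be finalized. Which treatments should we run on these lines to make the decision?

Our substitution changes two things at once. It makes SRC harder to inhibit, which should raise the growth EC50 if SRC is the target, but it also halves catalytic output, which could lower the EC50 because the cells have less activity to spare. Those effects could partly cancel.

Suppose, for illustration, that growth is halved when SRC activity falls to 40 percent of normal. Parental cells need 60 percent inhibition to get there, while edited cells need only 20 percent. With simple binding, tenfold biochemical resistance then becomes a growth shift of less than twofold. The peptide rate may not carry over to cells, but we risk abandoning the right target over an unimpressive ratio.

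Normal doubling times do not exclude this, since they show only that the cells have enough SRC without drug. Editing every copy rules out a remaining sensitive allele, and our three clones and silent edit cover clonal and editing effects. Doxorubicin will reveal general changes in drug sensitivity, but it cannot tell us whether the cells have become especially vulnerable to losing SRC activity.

Nor can it tell us whether another kinase is making up the lost output. SRC overlaps in function with YES and FYN, whose ATP pockets are similar enough that our compound could hit them too. The edit might therefore move the cells' dependence onto a kinase that remains sensitive, hiding resistance or even lowering the EC50.

To expose that risk, the plates need two treatments besides our compound, doxorubicin and DMSO. One is a selective inhibitor of the suspected backup, and the other is a SRC inhibitor that spares it and loses potency against our mutant. We should verify those properties on purified enzymes, because these relatives are difficult to separate, and then run full curves on all lines.

Sensitization to the backup inhibitor, without sensitization to the sparing inhibitor or doxorubicin, would point to compensation, though it would not establish our compound's target. We should commit to SRC if the clones clearly and specifically resist our compound. A ratio near or below one leaves SRC open, since either compensation or reduced reserve could conceal resistance.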